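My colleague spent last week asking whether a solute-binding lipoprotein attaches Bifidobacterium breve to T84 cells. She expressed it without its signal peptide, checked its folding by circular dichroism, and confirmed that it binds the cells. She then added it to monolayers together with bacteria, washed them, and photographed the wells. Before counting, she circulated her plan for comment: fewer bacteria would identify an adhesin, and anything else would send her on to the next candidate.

The preparation is careful, but the rejection rule is unsafe. Neither of her quality checks asks whether the protein binds B. breve itself. If it does, it can couple bacteria to the monolayer while also occupying their usual sites. The coupling can dominate, giving ten or more times the normal adhesion, and she would discard the very protein she is seeking. Repeating at a higher concentration could deepen the error.

I recommend that she first run flow cytometry on intact bacteria and on T84 cells separately, comparing tagged protein plus antibody with antibody alone. The frequency of this behavior across strains is unknown, and this check settles whether it is a concern for hers. If the bacteria are negative, she can keep her reagent and consider dose and redundant adhesins.

If both are positive, she should model the structure and express the solute-binding domain by itself, beginning with removal of the N-terminal region. The new protein qualifies only if it still stains T84 cells and gives no signal above background on bacteria. Merely reducing that signal is insufficient, and she should shift the boundaries until it disappears.

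The repeat experiment needs three arms on one plate: the domain, her original protein and an unrelated protein. Each goes in with the bacteria for an hour, initially at 0.1–10 µg/ml, and higher if the domain has yet to saturate the cells. Dividing bacteria per cell by the unrelated-protein value gives R, from which percent inhibition is 100 × (1 − R).

Her decision rule should then change. A decrease with the domain alongside an increase with the original supports bridging and a part in attachment. An increase by itself does not show that the native protein is used. Even a decrease could reflect sites shared with paralogs, so deletion and complementation should follow if feasible. If the qualified domain does nothing at saturation, she should try another cell line before moving on.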